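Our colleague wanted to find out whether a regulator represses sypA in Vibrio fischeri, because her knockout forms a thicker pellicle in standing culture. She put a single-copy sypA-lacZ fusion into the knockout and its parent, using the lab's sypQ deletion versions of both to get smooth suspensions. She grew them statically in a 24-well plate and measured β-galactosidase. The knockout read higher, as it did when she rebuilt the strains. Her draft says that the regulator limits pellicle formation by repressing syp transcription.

The draft's conclusion needs one more pair of strains. Removing sypQ from both sides is a fair control only if that deletion leaves the regulator's effect unchanged. In this background, a regulator can appear to repress about twofold while doing almost nothing in cells that make the polysaccharide. Rebuilding the same genotypes reproduces any such interaction.

She should put the fusion into the wild type and knockout with syp intact, then grow all four strains under her standing pellicle conditions. Each whole well should be dispersed thoroughly, with OD600 read from the assayed suspension and checked against total protein if clumps survive.

The number to publish is knockout divided by wild type in the intact pair, with its confidence interval and the absolute difference. The sypQ pair serves a separate question, answered by the interaction term of a two-way ANOVA on log activity.

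Evidence for this distortion is narrow, so her regulator may well pass. If the intact ratio is near one, she should drop the claim and examine other outputs, such as cellulose.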